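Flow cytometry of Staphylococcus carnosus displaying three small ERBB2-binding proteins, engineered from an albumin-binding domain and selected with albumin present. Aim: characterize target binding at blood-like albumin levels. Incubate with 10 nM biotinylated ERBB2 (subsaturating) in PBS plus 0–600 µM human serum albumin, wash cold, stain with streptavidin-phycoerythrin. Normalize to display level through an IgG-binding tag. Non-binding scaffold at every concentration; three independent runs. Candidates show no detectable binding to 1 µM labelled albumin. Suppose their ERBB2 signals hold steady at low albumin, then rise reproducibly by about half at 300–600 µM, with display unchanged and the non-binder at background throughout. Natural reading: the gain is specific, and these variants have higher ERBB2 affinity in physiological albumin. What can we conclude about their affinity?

Your signal measures how much ERBB2 is captured and survives washing, so the question is what else could raise it by half. More displayed protein is excluded by your tag measurement. General sticking of ERBB2 or streptavidin to the cells is excluded by the non-binder staying at background.

Residual albumin binding remains possible, since a dissociation constant of 300 µM would give only about 0.3% occupancy in your 1 µM test, but 50% or more where the rise appears. Simple competition would lower the signal, though, so this would have to be a cooperative interaction. Selection in albumin makes that conceivable, but only required the variants to tolerate it.

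Albumin could also change the assay itself. At subsaturating ERBB2, the signal depends on the effective concentration of target as well as on affinity. Protection against loss to tube walls would probably level off at lower albumin, so it fits your pattern poorly. However, 300–600 µM is about 20–40 mg/mL, enough for crowding, or additives carried in with the albumin, to alter ERBB2 activity, self-association or capture at the cell surface. Such effects could increase the signal from any ERBB2 binder. Your non-binder cannot reveal them, because multiplying zero specific binding by 1.5 still gives zero. It shows that the signal requires a binding site, but not that the gain is particular to your variants.

You could therefore conclude that ERBB2 binding is retained at blood-like albumin levels, but not that affinity is higher. To make that claim, titrate ERBB2 to saturation at equilibrium with and without 600 µM albumin, separating a shift in apparent dissociation constant from a change in maximum signal. Run an unrelated ERBB2 binder with no albumin-binding ancestry alongside, since a shared shift would point to a general effect of the medium.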